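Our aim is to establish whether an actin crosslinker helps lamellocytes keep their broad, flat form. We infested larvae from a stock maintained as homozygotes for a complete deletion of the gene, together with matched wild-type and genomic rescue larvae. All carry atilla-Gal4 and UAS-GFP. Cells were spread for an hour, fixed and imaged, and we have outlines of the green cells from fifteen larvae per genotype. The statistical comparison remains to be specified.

Compare genotypes using the larva as the replicate, after averaging cell area and circularity (4π × area / perimeter²) within each animal. Driver timing and strength matter when a hairpin must clear protein from newly forming lamellocytes, which is when Tep4-Gal4 is preferable to the later, weaker atilla-Gal4. These deletion animals never make the protein, and Gal4 merely supplies a label, so atilla-Gal4 serves well. Proceed with analysis of variance and planned comparisons, report differences with confidence intervals, and attribute a defect to the gene if the rescue construct corrects it.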